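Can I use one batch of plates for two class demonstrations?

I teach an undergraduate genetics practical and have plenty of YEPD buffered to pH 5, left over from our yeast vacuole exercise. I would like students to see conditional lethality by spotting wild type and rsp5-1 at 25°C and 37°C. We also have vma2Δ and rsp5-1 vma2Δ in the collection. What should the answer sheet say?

Best answer: On those plates, it should say that rsp5-1 grows at both temperatures, though perhaps with smaller colonies than wild type. The pH 5 medium suppresses its temperature sensitivity, so the textbook answer of no growth at 37°C would contradict what students see. For simple conditional lethality, pour unbuffered YEPD.

Your leftovers would suit a lesson on genetic interaction. Have students spot all four strains together. At 37°C, expect both single mutants to grow and rsp5-1 vma2Δ to barely grow. They can score each relative to wild type, multiply the two single mutant scores, and see whether the double falls below that product.

Rehearse first with wild type and rsp5-1 on both media at both temperatures. At 37°C, the mutant should grow only on the buffered plate. If it grows on both, check your stock and incubator. The rehearsal matters because the evidence is qualitative and extends only to rsp5-1 and glc7-12. Leave the mechanism off the answer sheet, as acidity, potassium and osmotic effects haven't been distinguished.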